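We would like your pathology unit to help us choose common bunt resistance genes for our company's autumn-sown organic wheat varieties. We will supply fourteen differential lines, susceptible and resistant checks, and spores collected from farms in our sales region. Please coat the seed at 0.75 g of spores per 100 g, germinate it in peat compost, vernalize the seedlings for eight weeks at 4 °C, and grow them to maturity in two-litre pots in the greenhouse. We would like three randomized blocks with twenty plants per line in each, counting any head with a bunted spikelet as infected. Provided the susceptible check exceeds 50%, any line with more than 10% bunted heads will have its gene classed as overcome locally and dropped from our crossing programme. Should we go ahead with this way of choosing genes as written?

What must this test predict? It must tell me whether a gene will protect an autumn-sown crop against your local bunt. Local spores and differential lines suit that purpose.

Could the inoculation simply fail? Bunt infects before emergence and favours cool soil, so warm germination could allow escapes. Your 50% requirement would expose a serious failure, though.

Is the dose excessive? Assuming a 45 mg seed, 0.75% by weight is about 0.34 mg of spores per seed. That is a heavy challenge, but a reasonable one for screening, and the resistant check will show any wholesale breakdown.

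Are sixty plants enough? Heads on one plant tend to share its infection, so plants are the effective sample. At 10% incidence, the standard error is the square root of 0.1 × 0.9 / 60, about four percentage points. I could separate 2% from 40%, but not 7% from 13%.

Does exceeding 10% in pots mean that a gene is overcome on farms? This is my main doubt. Resistance depends partly on whether the fungus reaches and keeps pace with the growing point, which varies with temperature and plant development. Eight weeks of steady cold followed by greenhouse growth might let it through in lines that hold outdoors, and counting a single bunted spikelet would magnify that effect. The susceptible check cannot reveal this, and the resistant check speaks only for its own resistance. I cannot tell from the design whether it would happen, but it could cost you a useful gene.

Would I go ahead as written? I would run the greenhouse screen, but drop no gene until the result is confirmed in a replicated, autumn-sown nursery in your region, using the same lines and spores. Sown alongside the screen, it need add little delay. I am fairly confident that heavily bunted lines will fail in both, and much less sure about those modestly above 10%.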